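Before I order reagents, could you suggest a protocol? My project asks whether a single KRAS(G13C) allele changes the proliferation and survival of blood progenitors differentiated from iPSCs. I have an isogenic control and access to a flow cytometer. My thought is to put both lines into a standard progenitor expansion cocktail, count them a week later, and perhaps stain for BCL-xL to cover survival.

Order the cytokines individually, because you need to be able to leave out IL-3. With only SCF and FLT3L, these mutant progenitors divide more and die less than their controls. In medium containing IL-3, they produce fewer cells than the controls, so a rich cocktail alone hides their advantage.

Sort Lin−CD34+CD43+ cells on differentiation day 14 and put 4,000 per well into 48-well plates in StemSpan-ACF. Give each genotype SCF/FLT3L, SCF/FLT3L/IL-3 and SCF/TPO/FLT3L/IL-3 in separate wells, starting with IL-3 at 10 ng/ml and the others at 50 ng/ml each. The lean wells will be less viable and more variable.

After seven days, take viable counts with beads, assess cycling with EdU and a DNA stain, and score death by sub-G0/G1 fraction and Annexin V/7-AAD. Skip BCL-xL, which is raised in surviving mutants even in rich medium, where they have no survival advantage.

Findings vary between labs, so check your pair over at least three independent differentiations. Expect the mutant to lead only without IL-3, and write a separate conclusion for each medium from the direction you observe.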